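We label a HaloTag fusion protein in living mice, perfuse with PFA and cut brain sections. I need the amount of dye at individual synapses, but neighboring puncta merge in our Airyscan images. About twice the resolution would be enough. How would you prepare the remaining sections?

These intensities come from dye bound to protein, so in an expansion gel the dye stays only if its protein does. The customary protease or hot SDS treatment could release an unknown fraction. You need only twofold expansion, so omit softening.

1. Anchor for 1 hour in 0.033 mg/ml acryloyl-X in PBS.
2. Shake on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO.
3. Polymerize in a chamber for 1 hour at 37°C.
4. Trim, then wash in pure water three times, for 1 hour each. Intact tissue in this gel stops near twofold, and PBS would cost resolution.
5. Mount under a coverslip, image by Airyscan, segment synapses and subtract local background.

Results in water vary between labs, so try one section first. Look for cracks, and compare landmark distances and summed, background-subtracted fluorescence in matched regions before and after. Dye is diluted about eightfold, so dim voxels alone do not indicate loss.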